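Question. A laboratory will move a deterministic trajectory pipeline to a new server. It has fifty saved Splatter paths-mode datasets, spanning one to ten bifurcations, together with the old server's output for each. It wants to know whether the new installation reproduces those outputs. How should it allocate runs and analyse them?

Model answer. Synthetic tests of rising complexity can increasingly depart from the structure they are labelled with. In Splatter, non-adjacent branches drift close together, and methods that connect them appear to fail on complex lineages. Some of these fifty datasets probably contain such overlaps.

To mislead, however, the overlaps must affect a judgement against the labelled tree. Here one output is compared with another from the same input, and the labels are never consulted. A correct installation should reproduce even a wrong connection.

The laboratory should therefore run all fifty datasets once, with unchanged settings. It should compare branch assignments and pseudotimes with the saved results, allowing for numerical rounding, and investigate any disagreement as a difference between installations.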